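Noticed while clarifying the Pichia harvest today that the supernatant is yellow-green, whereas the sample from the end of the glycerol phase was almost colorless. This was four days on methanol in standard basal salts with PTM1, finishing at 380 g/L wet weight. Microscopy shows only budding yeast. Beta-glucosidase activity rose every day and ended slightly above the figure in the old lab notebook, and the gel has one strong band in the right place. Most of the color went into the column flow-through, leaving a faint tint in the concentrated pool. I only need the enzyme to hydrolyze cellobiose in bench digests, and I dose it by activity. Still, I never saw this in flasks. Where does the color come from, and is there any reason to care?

The color is almost certainly flavin, and there is no reason to care for your purposes. Cells growing on methanol make large amounts of alcohol oxidase, which carries FAD, and they increase riboflavin synthesis to supply it. Over four days, some free flavin and a little of the oxidase escape into the medium, so a yellow-green supernatant is normal for a dense methanol culture.

Glycerol represses alcohol oxidase, which explains your colorless earlier sample. Your flasks had far fewer cells, and if they were in BMMY, the amber medium would have hidden any tint. With rising activity, one strong band and only yeast under the microscope, this was a good run.

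The trace left in your pool should not affect cellobiose hydrolysis. It can inflate A280 readings, so use a Bradford assay if you ever want a specific activity. Include an enzyme-only blank when you measure glucose, which will cover any background color. I wouldn't add a purification step. Just aliquot the enzyme and dose it by activity as planned.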